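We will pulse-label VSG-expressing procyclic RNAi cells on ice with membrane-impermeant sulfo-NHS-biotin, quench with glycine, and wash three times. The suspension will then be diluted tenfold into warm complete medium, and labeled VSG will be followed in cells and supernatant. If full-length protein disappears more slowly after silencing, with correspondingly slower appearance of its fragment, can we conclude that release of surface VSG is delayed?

This design assumes that labeling is over at time zero, and a supposedly finished reaction can carry on enough to distort a decay curve. With [35S]Met/Cys, some such lines incorporate label for up to 30 minutes after dilution, concealing precursor loss unless cycloheximide is added.

That requires a supply of label that can still enter protein. Here the reactive biotin is quenched and washed away, and translation cannot put this label into new VSG. The labeled population cannot grow, so the proposed conclusion would stand. Proceed as drafted.

1. Add nine volumes of ordinary warm medium, and chill the first sample at once.
2. Measure labeled full-length and released VSG in three biological replicates.
3. Compare the rates of loss in control and silenced cultures, with confidence intervals.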